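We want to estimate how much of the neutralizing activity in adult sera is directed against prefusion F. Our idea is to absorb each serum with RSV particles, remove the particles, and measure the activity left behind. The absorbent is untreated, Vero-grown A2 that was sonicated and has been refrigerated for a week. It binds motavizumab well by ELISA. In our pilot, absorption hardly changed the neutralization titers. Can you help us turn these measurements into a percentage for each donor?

Hold off on the percentages, because your absorbent probably lacks prefusion F. Sonication can leave it scarce, and irreversible refolding removes nearly all of it within about three days at 4 °C. Prefusion-specific antibodies would stay in the serum, making them seem unimportant. Motavizumab binds either conformation and cannot warn you.

1. Titrate the particles beside stabilized prefusion protein in a sandwich ELISA, with a capture antibody that blocks neither AM22 nor motavizumab. For each detector, multiply the standard concentration at a linear-range absorbance by the sample dilution factor giving that absorbance. The AM22 concentration divided by the motavizumab concentration is your relative prefusion level.

2. Prepare new particles, since fixation cannot restore the old ones. Start around 60 hours after infection and adjust the timing by the ratio. Scrape and clarify cold without sonication, measure immediately, and absorb that day.

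3. For longer work, fix fresh particles for 12–24 hours at room temperature across roughly 0.016–0.18% formaldehyde, with an untreated control. Underfixed F keeps refolding, while overfixed F loses antibody binding. This range has limited support, so pick the middle of your own window of high ratio and retained total F. Note whether percentages mean formaldehyde or formalin.

4. Dialyze into 550 mM sodium chloride, freeze at −80 °C, and confirm inactivation independently.

5. Recheck fresh, aged and fixed aliquots throughout the project. Losing AM22 binding alone, with a working standard, means refolding. Losing both signals suggests overfixation, missing antigen or capture failure.

6. Repeat the absorption with excess antigen, matching salt and dilution in a mock control and checking for particle carryover. Calculate the percentage removed as 100 × (1 − absorbed titer/mock titer).

Particles also remove antibodies against G and against sites shared by both F conformations. Before calling that percentage prefusion-specific, confirm it by parallel absorption with purified prefusion and postfusion proteins.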